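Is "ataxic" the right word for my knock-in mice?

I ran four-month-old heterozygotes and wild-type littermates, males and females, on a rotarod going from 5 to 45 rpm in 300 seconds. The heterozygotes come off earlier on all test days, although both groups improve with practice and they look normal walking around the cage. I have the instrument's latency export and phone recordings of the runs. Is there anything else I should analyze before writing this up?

Best answer: Find out when in the trial your heterozygotes lose their time. Wild types may outlast them simply by hugging the rod and spinning after both groups have stopped keeping up. Your export cannot distinguish that from better coordination. Don't just count the first spin as a fall, either, because that could wipe out a real phenotype.

Rewatch each run and write down the time of the first complete passive spin, the number of spins, and the time of the fall or cutoff. Everything before the first spin is walking time, including the whole run if the mouse never spins. The rest is remaining time. Fit repeated-measures models with genotype and sex to total time, both parts and the counts.

If heterozygotes lose walking time, write "consistent with impaired coordination." If they walk about as long but spin less and drop sooner, write "suggests reduced ability or motivation to hold on," provided the walking confidence interval rules out a deficit you would care about. Weigh them and test grip before saying "weak." How common this second pattern is remains unclear, so let your recordings decide.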